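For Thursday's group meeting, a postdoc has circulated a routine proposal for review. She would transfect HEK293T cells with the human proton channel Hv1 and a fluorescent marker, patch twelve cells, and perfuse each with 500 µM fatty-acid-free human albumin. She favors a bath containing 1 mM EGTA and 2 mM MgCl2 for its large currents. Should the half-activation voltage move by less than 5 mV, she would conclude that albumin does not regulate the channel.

Human Hv1 in HEK293T cells already activates about 40 mV more negative when the bath contains 1 mM EGTA, and this metal chelator masks the similar shift that albumin produces. Her large currents would thus come at the cost of the response she wants to measure. More cells would only make the misleading answer more precise. I recommend the following revision.

1. Replace the bath with 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5. This change matters most. Do not substitute EDTA, which shifts activation just as far in these cells.

2. Dissolve the albumin at 500 µM in that bath and readjust the pH, because Hv1 gating follows the pH gradient.

3. Use a pipette solution of 100 mM Bis-Tris, 100 mM NaCl and 10 mM glucose at pH 6.5.

4. In whole-cell mode, hold at −60 mV and deliver 1.5 s steps up to +60 mV, one every 10 s. Accept the smaller baseline currents. When they are stable, apply albumin and repeat the series.

5. Find the reversal potential, Vrev, in each condition. Convert the current I at each voltage V to conductance with G = I/(V − Vrev).

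6. Fit G = Gmax/[1 + exp((Vhalf − V)/k)], where Gmax is maximal conductance, Vhalf is the half-activation voltage and k is the slope factor. Subtract baseline Vhalf from Vhalf in albumin, expecting something near −40 mV. If there is no shift, check the albumin stock and solutions.

A protein that merely removed inhibitory metals could also give a shift in this bath. Albumin, however, binds Hv1 and still activates H140A, a mutant that binds zinc poorly. If she wants to address zinc removal in her own data, she can add that mutant, where an undiminished response argues against it. She should proceed with the twelve cells once the chelator-free bath is made.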